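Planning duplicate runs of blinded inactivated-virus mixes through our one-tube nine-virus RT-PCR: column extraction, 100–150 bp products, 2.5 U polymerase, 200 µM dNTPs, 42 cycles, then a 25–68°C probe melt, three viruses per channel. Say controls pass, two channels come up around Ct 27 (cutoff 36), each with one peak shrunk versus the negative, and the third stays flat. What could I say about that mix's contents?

I'll follow the viral nucleic acid from the vial. Inactivation may damage it, and some will be lost in the flow-through or left on the column. Only part of the eluate enters the tube, and only part of the RNA becomes cDNA. Could I lose a virus that way? Products of 100–150 bp tolerate fragmentation well, and even a tenfold loss costs only about 3.3 cycles, so this mainly threatens something already near the detection limit.

Next the templates share reagents, so could the two positives starve a third? Assuming roughly 0.2–0.4 µM of each product at plateau, two 125 bp duplexes consume about 100–200 µM of my 800 µM total nucleotide. That leaves plenty. Polymerase becomes limiting only as product piles up, so a third target of comparable abundance would already be rising with the others. A trace target, a few hundredfold scarcer, might be pushed past Ct 36, but nothing here suggests one, and two moderate positives are a poor explanation for a completely flat channel.

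Finally, amplification consumes the matching probe, leaving less intact probe to form its duplex during the melt. The shrunken peak therefore identifies the virus, while unused probes keep their peaks. Two viruses in one channel would share a Ct, but should shrink two peaks if both amplified appreciably. General probe loss would lower the neighbouring peaks too.

So, with controls passing and duplicates agreeing, I'd report two viruses detected, one in each positive channel, and name each by the melting temperature of its shrunken peak. Both are clear positives, about nine cycles inside the cutoff. I'd report the other seven, including all three in the flat channel, as not detected at the assay's sensitivity.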